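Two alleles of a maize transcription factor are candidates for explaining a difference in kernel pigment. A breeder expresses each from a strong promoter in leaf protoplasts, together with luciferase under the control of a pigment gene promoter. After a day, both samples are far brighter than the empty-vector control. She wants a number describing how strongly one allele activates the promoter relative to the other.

Ordinarily one divides the next-day signals, but that assumes output still tracks activity. As an illustration, let induced output be S = Max/(1 + ax), where M is the ceiling, a is potency and x is exposure, which grows with time and plasmid dose. At large x, both alleles approach M and their ratio approaches one. At small x, the ratio approaches a₁/a₂.

Therefore, reduce x by harvesting near 9 hours or serially halving effector plasmid at constant total DNA. That timing is unverified for protoplasts, so compare where both signals exceed the control and are still increasing.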